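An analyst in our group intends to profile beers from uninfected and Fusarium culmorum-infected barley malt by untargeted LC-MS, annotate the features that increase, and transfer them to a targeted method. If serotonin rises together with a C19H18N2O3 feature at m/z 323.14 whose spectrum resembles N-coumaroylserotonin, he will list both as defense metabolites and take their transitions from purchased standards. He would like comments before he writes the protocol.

The weak point is the name given to 323.14. In small-scale lager from heavily inoculated barley, that feature rises alongside serotonin, yet it is not N-coumaroylserotonin. It elutes apart from the authentic compound and gives a fragment at m/z 131.05 where the standard gives 147.04. Formula, spectral resemblance and biological context all encourage the wrong assignment. His likely transition, 323.1 → 147.04, could work well on the standard and miss the compound he wants to follow.

Why do the fragments differ? Amides of this family commonly break at the amide bond to leave an acyl ion. Coumaroyl gives 147.04, and cinnamoyl, with one oxygen fewer, gives 131.05. The beer compound is thus likely a cinnamoyl amide with that oxygen on its amine half. The amine may be an oxygenated serotonin, though another oxidized tryptamine would fit too. His decision does not depend on resolving this, because coumaroylserotonin is excluded in either case.

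The protocol should have him record LC-MS/MS of 323.14 in an infected-malt beer extract, then in the same extract spiked with authentic N-coumaroylserotonin. He should check whether the native peak and the spike coelute, and read the native acyl ion from the unspiked run. These two observations matter most, since precursor mass cannot distinguish isomers and an overall score can bury one differing fragment.

Where retention and diagnostic fragments agree, he can keep the name and develop the method on the standard. Where the native peak elutes separately and gives 131.05, he should report a putative oxygenated cinnamoyl-serotonin derivative and begin by trying 323.1 → 131.05. Its sensitivity and selectivity in a targeted assay are not established, so it needs a trial on beers from infected and uninfected malt. I would approve the protocol with the spike comparison and that trial placed ahead of the sample series.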